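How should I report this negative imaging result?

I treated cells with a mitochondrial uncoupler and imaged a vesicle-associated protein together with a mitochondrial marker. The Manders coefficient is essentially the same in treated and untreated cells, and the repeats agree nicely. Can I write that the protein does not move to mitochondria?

Proteins carried on vesicles can gather right beside an organelle while sharing almost no pixels with it. Ral GTPases do this at mitochondria after CCCP. Manders can therefore stay flat in every repeat despite real recruitment. Intensity inside the mask has the same weakness, and dividing by a surrounding ring can even suggest depletion.

Draw line profiles through mitochondria in each condition. If the peaks line up, keep Manders. If they are displaced, measure proximity in all groups.

Apply median and top-hat filters, threshold both channels, and slide a square window over the masks. Calculate min(m/p, p/m) × (m + p)/(2u), where m, p and u count mitochondrial, protein and union pixels. Average over windows containing both channels, then compare experiment means. Set the window size on separate pilot controls.

This index is only lightly tested, so vary thresholds, count discarded windows, and check puncta distances against random placements in the same region. Write "no detectable relocalization" only if proximity also stays flat and the uncoupler demonstrably worked.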